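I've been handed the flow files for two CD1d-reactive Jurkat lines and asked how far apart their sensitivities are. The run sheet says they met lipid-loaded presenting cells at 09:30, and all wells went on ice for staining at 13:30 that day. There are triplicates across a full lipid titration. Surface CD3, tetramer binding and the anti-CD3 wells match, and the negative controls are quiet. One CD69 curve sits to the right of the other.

Can I take that shift at face value? I would hesitate if these were overnight cultures, because CD69 approaches a ceiling and the lagging receptor gets time to close the gap. I would then want a fresh run stopped at about 4 hours.

But 09:30 to 13:30 is 4 hours, and the anti-CD3 wells stopped with the rest. There was no overnight period for catching up. I can do the ordinary dose-response analysis on these files.

I'll gate on live Jurkat cells, subtract each line's vehicle background and plot CD69 intensity against log dose. Next I'll choose one response level that both curves cross on their rising sections and read off the two doses. The right-hand curve's dose divided by the left-hand curve's dose is the number requested. I'll also see whether percentage positive tells the same story, and show the spread among triplicates.

The matching controls argue against expression or general signalling capacity explaining the shift. I'll report the ratio as the difference in CD69 sensitivity at 4 hours.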